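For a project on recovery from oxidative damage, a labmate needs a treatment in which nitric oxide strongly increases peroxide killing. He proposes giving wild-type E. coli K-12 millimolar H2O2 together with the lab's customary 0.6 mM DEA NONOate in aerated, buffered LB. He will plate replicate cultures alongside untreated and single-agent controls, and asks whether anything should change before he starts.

The donor dose that best increases peroxide killing depends on whether the cells have catalase. In catalase-deficient E. coli at 0.2–0.75 mM H2O2, 0.06 mM DEA NONOate sensitizes and 0.6 mM does not. Someone searching that mutant for a second NO target must therefore reduce the donor along with the peroxide.

His cells are wild type, however, and his peroxide is millimolar. Here killing follows catalase inhibition. The enzyme is only about half inhibited by 0.06 mM donor and almost completely inhibited by 0.6 mM. Respiration is already fully blocked at 0.03 mM, but that block is not what killing tracks in these cells. Dropping to a tenth of the dose would weaken the effect he wants.

His controls supply what the analysis needs. He should multiply the surviving fractions for donor alone and peroxide alone, then confirm that survival with both lies below that figure by more than replicate scatter. He should go ahead at 0.6 mM as proposed.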